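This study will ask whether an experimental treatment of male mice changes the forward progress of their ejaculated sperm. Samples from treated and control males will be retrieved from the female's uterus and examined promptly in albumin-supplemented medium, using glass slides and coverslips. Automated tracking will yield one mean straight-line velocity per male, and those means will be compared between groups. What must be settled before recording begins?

First we will coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry them overnight. Albumin keeps epididymal sperm largely free, yet most fresh ejaculated sperm fasten to glass by the head and depress mean velocity when counted. As the coating need not free them all, we will compare halves of one fresh ejaculated sample on coated and untreated glass at matching depth, assessing head attachment in about 200 motile cells each and requiring equally lively tails. Both groups will then be recorded, with attached fractions, on a single surface shown to hold few cells.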